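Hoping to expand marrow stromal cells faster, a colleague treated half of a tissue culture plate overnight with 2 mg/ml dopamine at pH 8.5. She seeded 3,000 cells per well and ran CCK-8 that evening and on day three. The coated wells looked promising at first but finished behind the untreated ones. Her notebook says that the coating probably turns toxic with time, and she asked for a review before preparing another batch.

Readings like these arise when a surface captures cells well but slows their division. CCK-8 reports cell number multiplied by activity per cell. Polydopamine alone can give an attachment lead for roughly 12 hours, after which cells on ordinary culture plastic catch up and pull ahead over 24–72 hours. Cells touching the coating still multiply and are about as active individually, so her readings do not establish toxicity.

She should repeat the comparison at 6, 24, 48 and 72 hours, estimating cell number from DNA in parallel wells. Dividing the blank-corrected signal by that number is the key step, because an unchanged ratio with a lower total means fewer cells. Rising counts with reduced EdU incorporation would then confirm slower division. Cell-free coated wells exposed to the reagent and its colored product will reveal assay interference.

Not every laboratory sees this slowdown, so she needs those checks on her own cells. If it holds, a fresh batch will probably behave the same way, and plain plastic is the better choice for expansion.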